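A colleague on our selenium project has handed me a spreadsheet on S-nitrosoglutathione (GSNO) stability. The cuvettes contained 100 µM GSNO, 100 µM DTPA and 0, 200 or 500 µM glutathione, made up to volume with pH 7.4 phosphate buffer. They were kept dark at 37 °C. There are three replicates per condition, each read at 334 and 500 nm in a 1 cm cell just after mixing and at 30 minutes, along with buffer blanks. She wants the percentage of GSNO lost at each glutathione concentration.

A quick percentage from two readings would understate the loss if something formed in between that also absorbed at 334 nm. I know that can happen when a thiol meets roughly 10 µM or more selenite. GSNO disappears, secondary products lift the absorbance to a plateau, and subtracting A500 fails to remove them. A completed reaction can then look half done, and extent has to come from the time-course minimum and spectra.

These cuvettes, however, held GSNO, glutathione, DTPA and buffer. There was no selenite, so those products cannot have formed. The ordinary endpoint calculation is appropriate, and the spreadsheet has everything I need.

1. I will subtract the buffer blank at each wavelength, then take A = A334 − A500 to remove any flat baseline offset.
2. I will check that the starting values are near 0.09, as expected for 100 µM GSNO in this cell. A large departure would send me back to the stock concentration or the dilution.
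3. For each cuvette, I will calculate percent loss as 100 × (A_start − A_30)/A_start, using its own initial reading.
4. I will report the mean and standard deviation at each glutathione concentration, with the individual values alongside.
5. I will compare each mean with the condition lacking added glutathione, to separate the thiol's effect from background decay.

With DTPA binding trace metals and the samples kept dark, I expect only minor loss in half an hour. That makes precision my main concern. A shift of 0.001 absorbance units is about one percentage point, so I will not interpret differences that are comparable to the replicate scatter. I will also keep any slightly negative losses, since setting them to zero would bias the means.

I can send her the table today, labeled as percent GSNO lost at 30 minutes.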